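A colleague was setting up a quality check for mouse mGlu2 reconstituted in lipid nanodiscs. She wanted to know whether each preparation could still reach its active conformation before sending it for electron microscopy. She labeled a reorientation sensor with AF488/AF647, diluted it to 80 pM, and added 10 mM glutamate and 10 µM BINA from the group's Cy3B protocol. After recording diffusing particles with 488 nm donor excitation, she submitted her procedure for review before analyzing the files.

The main change needed is to lower BINA to 1 µM. The borrowed dose works with a green laser, but BINA adds fluorescent background at 488 nm, and her sample contains 125,000 ligand molecules per receptor. Weak bursts can disappear, while extra donor-channel photons give the survivors lower apparent FRET and higher stoichiometry. She could therefore misjudge a preparation for purely optical reasons. With saturating glutamate, 1 µM keeps bursts distinguishable and still fully reorients mGlu2 in detergent.

She should repeat the measurement as follows.

1. Dilute the BINA stock tenfold and add the same volume as before, so the solvent fraction stays fixed. Keep the receptor and glutamate concentrations unchanged.

2. Record blanks containing empty nanodiscs, with and without BINA, at the power used for samples. The search threshold is roughly one divided by the maximum interphoton time, or about 6 kHz for 0.16 ms, and background must be comfortably lower. BINA's background is known only qualitatively from one setup, so these blanks are how she will learn its size on hers.

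3. Establish that 1 µM saturates this material, since both the receptor variant and its lipid surroundings may matter. Put a Cy3B reorientation sensor in the same nanodiscs and compare active fractions at 1 and 10 µM under green excitation. A closure sensor would be falsely reassuring, because glutamate closes most domains without help.

4. If the lower dose falls short, titrate for one that both saturates and gives an acceptable blank. If none exists, run the quality check with Cy3B.

5. For each channel and ligand condition, calculate corrected counts = raw counts − background rate × burst duration. This repairs detected bursts only, so it cannot replace the new recording.

6. Judge preparations by their active populations, which can be compared across dye pairs, and write the BINA dose on each batch record.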